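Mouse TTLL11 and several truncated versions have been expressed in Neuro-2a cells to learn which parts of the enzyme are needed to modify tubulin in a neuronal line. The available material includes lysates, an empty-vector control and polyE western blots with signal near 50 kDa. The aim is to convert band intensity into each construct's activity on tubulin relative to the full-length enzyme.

PolyE reports glutamate chains regardless of which protein carries them. A box around the tubulin region therefore collects a baseline B, enzyme-dependent tubulin signal T, and enzyme-dependent signal M from any other protein running there.

In HEK293T cells, M comes from an unidentified substrate between α- and β-tubulin, and it persists when TTLL11 binds microtubules poorly. This rests on qualitative overexpression blots, so its presence in Neuro-2a must be tested.

Suppose a construct retains a fraction r of its tubulin activity while M stays constant. Full-length enzyme gives B + T + M, the construct gives B + rT + M, and empty vector gives B. Subtracting the control and dividing yields

(rT + M)/(T + M) = f + (1 − f)r, where f = M/(T + M).

Subtraction has removed B but left M. If f were one half, a construct with no activity on tubulin would appear half active. Mistaking the middle band for β is worse, since M/M suggests full activity. Recovering r requires keeping M out of the box, which leads to these steps.

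1. Include full-length, empty-vector, catalytically dead and binding-defective controls, using the mouse equivalents of human E441G and I594W.
2. Cast a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% tubulin-separating SDS, such as Sigma L5750.
3. Load within the linear range. Run in 50 mM Tris, 384 mM glycine and 0.1% SDS, initially at 150 V for 80 minutes.
4. Probe with polyE and, crucially, locate each tubulin with its own antibody.
5. Box α, β and any intervening band separately. Look for that band especially in the binding-defective lane. If bands overlap, load less or run longer.
6. Define R as β polyE over total tubulin. At comparable expression, r = (R_construct − R_empty)/(R_full-length − R_empty).
7. Report α and any middle band separately, and confirm key conclusions with purified components.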